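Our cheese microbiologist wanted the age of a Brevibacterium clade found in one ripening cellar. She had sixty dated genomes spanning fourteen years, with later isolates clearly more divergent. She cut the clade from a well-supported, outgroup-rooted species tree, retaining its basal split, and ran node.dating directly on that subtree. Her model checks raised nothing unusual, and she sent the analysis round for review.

This analysis can stand. I would have requested a refit with root search in BactDating, treedater or LSD if she had picked the root by regressing tip distances on dates, because that shortcut overlooks common descent and sometimes starts the tree on the wrong branch. Here the surrounding species tree fixed the clade's root, and she never moved it. Given a reliable root, node.dating passes diagnostics about as often as those alternatives. She should report the age with its uncertainty, state the clock assumption, and say where the root came from.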